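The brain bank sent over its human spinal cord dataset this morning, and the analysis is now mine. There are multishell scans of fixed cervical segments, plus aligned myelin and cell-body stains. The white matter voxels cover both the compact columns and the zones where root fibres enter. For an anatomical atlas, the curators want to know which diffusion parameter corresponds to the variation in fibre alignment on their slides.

These data arise from water moving in and around axons, whose packing and alignment can change together. Where bundles fan out, there is often less myelin too. Either change weakens anisotropy, but rearranging fibres leaves the direction-averaged signal intact. If I regress on dispersion alone, a little density effect can leak into that average, and I could confidently tell the curators that their alignment map shows axons giving way to extra-axonal space.

So my priority is to estimate dispersion's effect with density held fixed.

First I'll calculate area fraction and structure tensor dispersion for each stain and look at their correlation matrix. I'll condense each shell into l=0 and l=2 measures. These go into Y = Xβ, where X holds a column of ones and all four centred stain metrics. The intercept gives me the baseline.

My observed change, Δy, will be the myelin dispersion coefficients times that metric's 0.1th to 99.9th percentile span. Refitting on bootstrapped voxels gives me C, its covariance.

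For comparison I need about 20,000 simulated parameter sets, with priors that suit fixed cord. I'll shift each parameter slightly, swapping fractions pairwise to keep their sum at one, and learn the derivative's mean μ and covariance Σ as functions of baseline. Each candidate gets the likelihood of Δy under N(aμ, a²Σ + C), integrated over increases and decreases a, then normalised against the rest.

A high probability won't satisfy me until I've plotted prediction against measurement and worked out the chi-squared distance. True dispersion should leave every shell's mean practically untouched. Anything that matches no candidate goes down as unexplained.

The evidence behind this is slim and comes from brain, so I'll run the one-metric fits too and see whether the winner moves in cord. I must also tell the curators that I tested only single changes and couldn't adjust for unmyelinated axons.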